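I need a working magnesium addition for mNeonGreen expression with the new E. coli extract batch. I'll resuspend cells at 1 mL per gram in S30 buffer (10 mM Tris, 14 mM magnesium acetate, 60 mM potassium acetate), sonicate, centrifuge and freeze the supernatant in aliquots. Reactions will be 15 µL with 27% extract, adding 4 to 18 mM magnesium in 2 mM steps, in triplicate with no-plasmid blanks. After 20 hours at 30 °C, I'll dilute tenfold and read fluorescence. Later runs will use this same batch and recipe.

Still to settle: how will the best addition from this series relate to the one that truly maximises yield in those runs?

The addition giving the highest blank-subtracted fluorescence should be close to the best addition for later runs. Yield normally rises and then falls with magnesium, so a peak inside the series locates the optimum to within roughly one 2 mM step.

The extract does bring its own magnesium. At 27% of the reaction, undiluted S30 buffer would contribute 0.27 × 14, or about 3.8 mM. The actual buffer contribution is lower, roughly 2 to 3 mM, because cell contents dilute it, and the cells supply some magnesium themselves. This offset would matter if I changed the extract fraction or batch, or quoted the result as total magnesium. Here, every titration point and every later run contains the same extract at 27%, so the offset is already built into the measured optimum.

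The best addition therefore carries over directly, within the resolution of the series, and needs no correction. I will use that value and record it as added magnesium for this batch at 27% extract.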